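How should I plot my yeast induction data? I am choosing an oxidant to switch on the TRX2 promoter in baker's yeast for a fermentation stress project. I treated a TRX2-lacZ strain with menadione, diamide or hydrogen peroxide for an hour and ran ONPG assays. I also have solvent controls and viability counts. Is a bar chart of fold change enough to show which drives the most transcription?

**Best answer:** Those bars could mislead, because each oxidant may suppress β-galactosidase activity to a different degree without your controls showing it. Plot TRX2 mRNA fold changes from quantitative RT-PCR, normalized to a stable transcript. Evidence on which doses interfere is limited, so check yours twice. Incubate untreated, LacZ-containing lysate with each oxidant or solvent for an hour without reductant. Also treat yeast expressing lacZ constitutively, and measure activity relative to lacZ mRNA. Keep ONPG results only for doses showing no loss beyond replicate variation in either check.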